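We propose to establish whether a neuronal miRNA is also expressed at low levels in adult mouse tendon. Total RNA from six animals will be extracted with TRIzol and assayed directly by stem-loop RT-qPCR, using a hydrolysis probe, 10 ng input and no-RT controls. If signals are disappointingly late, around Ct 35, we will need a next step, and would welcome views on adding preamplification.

Review: This aim seeks a rare product in material where every cell carries its gene. Near the detection limit, even a feeble response to the gene can pass for expression. Extra amplification boosts both, and withholding a reagent cannot distinguish them when both require it.

Genomic DNA carries through TRIzol, and 10 ng of it can give Ct values of about 34–36. Your carryover should be smaller, so interference is only a possibility in untransfected tendon. But it would push the result upward, and preamplification could turn it into a convincing claim of expression where there is none.

The probe does not stop a stem-loop assay from detecting DNA that encodes the precursor. Neither does a negative no-RT control exclude it, because most of that signal arises only with reverse transcription, probably through the enzyme copying DNA.

I would make DNase treatment standard. Use 4 units of DNase I per 5 µg RNA in 20 µL for an hour at 37°C, then add EDTA to 5 mM and inactivate for 10 minutes at 75°C. Assay matched treated and mock-treated aliquots at 10 ng, with enough replicates to handle the scatter at late cycles. Run RNA-free genomic DNA both ways to check susceptibility and digestion. Pursue greater sensitivity only for a signal that survives treatment.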